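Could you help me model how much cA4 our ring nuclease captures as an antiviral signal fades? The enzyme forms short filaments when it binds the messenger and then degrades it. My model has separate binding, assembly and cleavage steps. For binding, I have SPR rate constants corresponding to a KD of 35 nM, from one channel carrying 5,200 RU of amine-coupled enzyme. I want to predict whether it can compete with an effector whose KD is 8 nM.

First remeasure binding on progressively sparser surfaces until the cA4 KD stops falling. Crowding lets subunits form active enzyme, so product release can masquerade as dissociation. Your KD could be tenfold or more too high, reversing the affinity ranking and making your model count cleavage twice. Run an HPLC-verified non-cleavable analogue alongside; its KD should stay constant and match the plateau. Use the plateau's rate constants in the model. Without a plateau, treat KD as an upper bound. Evidence for this effect is limited to one protein, so measure your own shift.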